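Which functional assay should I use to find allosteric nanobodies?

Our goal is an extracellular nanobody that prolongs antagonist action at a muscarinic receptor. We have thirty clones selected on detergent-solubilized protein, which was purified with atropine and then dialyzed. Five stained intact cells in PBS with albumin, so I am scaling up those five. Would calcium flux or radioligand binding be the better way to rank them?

Best answer: Use both, but rebuild your shortlist first. A nanobody that holds an antagonist in place may need that antagonist to bind detectably, so your stain could have excluded the very clones you want. Dialyzing the antigen does not rule them out.

Restain all thirty with vehicle, atropine itself, an agonist, and at least two structurally different antagonists, including any you hope to prolong. Preincubate cells with 10 µM ligand for 30 minutes at 4°C, then add an equal volume of 500 nM nanobody for an hour. Maintain 5 µM ligand through acquisition, raising both ligand concentrations if Kd exceeds about 50 nM. Gate on surface expression and look for fivefold signal over ligand-matched, receptor-negative cells. You may recover few if your selection did not favor extracellular binders.

Titrate new hits with and without their partner drug. For calcium flux, titrate that antagonist against fixed agonist, with and without nanobody. Also measure dissociation of the radiolabeled partner, because a clone can slow its release without visibly shifting signaling. Even a close analog may give a false negative.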